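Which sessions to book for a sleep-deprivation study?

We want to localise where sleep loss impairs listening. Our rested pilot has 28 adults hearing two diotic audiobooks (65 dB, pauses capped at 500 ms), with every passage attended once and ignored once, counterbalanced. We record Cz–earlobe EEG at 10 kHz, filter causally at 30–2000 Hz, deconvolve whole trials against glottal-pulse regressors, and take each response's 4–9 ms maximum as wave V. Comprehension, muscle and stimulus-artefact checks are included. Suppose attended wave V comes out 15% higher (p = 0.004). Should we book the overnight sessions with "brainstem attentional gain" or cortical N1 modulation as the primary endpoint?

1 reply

The choice turns on whether a larger number in that window means a larger brainstem response. Acoustic differences between passages shouldn't explain it, since each serves in both roles, and diotic presentation removes any ear advantage. Muscle activity and stimulus pickup are covered by your checks. Taking a maximum does inflate amplitudes in noisy data, but attended and ignored responses come from the same recordings with equal amounts of data, so that bias should be similar.

What I can't dismiss is that the maximum measures wave V plus whatever it is sitting on. Glottal pulses arrive in clusters during voiced syllables, so your regressor also carries the slow rhythm of speech, which cortex follows much more strongly for the attended talker. Capping pauses doesn't remove that rhythm. Deconvolution handles the pulses' correlation with one another, but it cannot correctly assign responses to features missing from the model, such as consonant onsets that precede voicing. Those can appear as a broad offset at early or even negative lags.

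The causal filter prevents later activity from being smeared backwards by filtering, but it cannot undo that misassignment. A 30 Hz cutoff also only attenuates cortical activity, which is large at Cz compared with wave V. A small residue could supply your entire 15%, and it would be consistent across listeners, so p = 0.004 offers no protection. If sleep loss then weakened cortical tracking, your "brainstem" endpoint would fall too, giving exactly the wrong localisation.

I'd book the overnights with cortical N1 modulation as primary, derived from a separate low-frequency analysis of the raw EEG. Keep wave V secondary, and first reanalyse the pilot with a causal high-pass near 150 Hz, measuring from the peak to the following trough. Real gain should enlarge that sharp deflection, whereas an underlying offset should largely disappear. I think cortical leakage is more likely than true brainstem gain, although the pilot as currently analysed cannot settle it.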